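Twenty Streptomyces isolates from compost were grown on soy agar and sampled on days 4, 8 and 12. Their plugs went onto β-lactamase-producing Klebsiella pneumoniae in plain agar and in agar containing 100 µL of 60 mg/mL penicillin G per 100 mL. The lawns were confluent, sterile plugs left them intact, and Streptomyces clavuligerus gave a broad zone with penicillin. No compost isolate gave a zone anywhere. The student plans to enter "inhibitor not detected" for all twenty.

A zone forms where inhibitor diffusing from a plug slows β-lactamase enough for the surviving penicillin to stop growth. The outcome therefore depends both on how much enzyme remains active and on how much penicillin it must destroy.

A strong producer leaves so little active enzyme that even 6 µg/mL stops the lawn. A weak producer leaves more, probably enough to dispose of that small dose. It follows that blanks obtained only at 6 µg/mL need retesting at 60 µg/mL beside a penicillin-free plate, however large the control zone.

Here, the dose follows from the recipe:

0.100 mL × 60,000 µg/mL ÷ 100 mL = 60 µg/mL.

These plugs have already met the higher dose, so the low-dose blind spot does not explain the blanks. Adding a 6 µg/mL plate would only supply a less sensitive test.

The student should go ahead and record "not detected on soy agar, days 4, 8 and 12, at 0 and 60 µg/mL penicillin G." That entry properly leaves open production under other conditions.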